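Have you noticed how easily a correct measurement acquires the wrong name? Stain inflamed mouse skin for macrophages and you can also light up another immune population, probably of separate descent. Even its nuclear shape and late arrival look right. An additional marker, Ly6G, gives it away.

Bacteriologists know the feeling. Their standard gene test puts certain Listeria strains into serotype 1/2b although their surface antigens say otherwise, and it takes antisera or genome comparison to correct the entry. In both fields, outsiders meet the definition and enlarge the group.

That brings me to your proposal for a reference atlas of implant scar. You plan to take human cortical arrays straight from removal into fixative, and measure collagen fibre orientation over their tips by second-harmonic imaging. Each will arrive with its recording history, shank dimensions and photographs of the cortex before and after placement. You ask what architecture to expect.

Your entry requirement is also one that outsiders can meet, and their properties would become your subject's. Collagen serves as your macrophage stain, and healthy pia as the second population. Since pia can come off during extraction and coat the tips, you may see vessel-bearing sheets and publish normal anatomy as scar. New growth may be more cellular, lack clear vessels and run from the base along the shanks, but that pattern is only suggestive.

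Please let the vessels be your independent witness. Trace them on the uncleaned array, facing the tips, reverse the drawing, and seek the same paths in the pre-insertion photograph. Where you find them, label the tissue pia and withhold it from the scar atlas. Then check those electrodes for large spikes, especially near the end, before captioning it as displaced at removal rather than never pierced.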